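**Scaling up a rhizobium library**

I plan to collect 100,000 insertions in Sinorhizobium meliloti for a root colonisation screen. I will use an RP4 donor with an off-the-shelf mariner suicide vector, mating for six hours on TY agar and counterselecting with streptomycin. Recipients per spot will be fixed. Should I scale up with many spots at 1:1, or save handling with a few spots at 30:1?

**Best answer**

Your second option gets its output from a harsher setting, whereas the first repeats a mild one. Harsher settings often pass a turning point, beyond which they spoil product already made. DNA origami is a nice example: keeping the structures warm long after they fold mainly adds aggregates, probably because they stick to each other.

Your vulnerable product is a recipient that has taken up the vector and is still surrounded by donors. At 30:1 you could lose many such cells and end up with a thinner library. I would start with many spots at 1:1, although for your species this is a suspicion.

The grounds come from E. coli. Ordinary suicide vectors lack entry exclusion, so excess donors can kill by mating repeatedly. Expressing RP4 trbK from the transferred DNA protects recipients and increases recovery.

To settle it, insert trbK into the transposon with rhizobial expression signals. Try both vectors at 1:1, 10:1 and 30:1 in triplicate, bearing in mind that protection above 10:1 is untested. Count viable recipients against a donor-free spot, then scale up whatever yields the most mutants per spot.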